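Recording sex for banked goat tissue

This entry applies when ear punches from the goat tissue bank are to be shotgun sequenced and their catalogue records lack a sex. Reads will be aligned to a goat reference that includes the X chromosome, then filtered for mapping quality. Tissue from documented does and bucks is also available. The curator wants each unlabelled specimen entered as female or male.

Use Rx, the coverage of X relative to the autosomes, and calibrate it before making calls. Theory gives 1.0 for females and 0.5 for males. However, modern sheep aligned to Oar_v4.0 with BWA-MEM and filtered at mapping quality 20 fall near 0.75 and slightly above 0.4, so the human XX cutoff of 0.80 can miss typical females. Assembly incompleteness is one candidate explanation, and the filter's removal of reads from X repeats is another. In goats, treat a similar drop as something to look for.

1. Process several documented does and bucks exactly like the unknowns. Controls reveal where each sex falls only for the reference, aligner and filter they pass through.
2. Remove duplicates, and divide each chromosome's filtered read count by its length. This makes large and small chromosomes comparable.
3. Divide the X value by the mean of the 29 goat autosomal values. The result, Rx, can be compared across libraries of different sizes.
4. Divide the X value by each autosomal value separately. Take the standard deviation of these ratios over √29 as the standard error (SE), and use Rx ± 1.96 × SE as the interval, so that imprecise samples are not forced into a category.
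5. Plot all specimens with the controls marked. Look for two separate clusters, with does at about double the value of bucks. K-means with k = 2 can locate the centres, but use it only when both groups are visible, because it also splits a single-sex collection.
6. Choose cutoffs from that plot. Clusters near 1.0 and 0.5 suit the conventional 0.80 and 0.60. For much lower clusters, first try two cutoffs inside the gap. If they resemble the sheep values, start with XX for intervals wholly above 0.65 and XY for intervals wholly below 0.50.
7. Test the rule on the controls, since sheep cutoffs may not transfer. Take particular care below about 0.4× coverage. If the documented goats are called correctly, enter the calls and catalogue specimens meeting neither condition as undetermined.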